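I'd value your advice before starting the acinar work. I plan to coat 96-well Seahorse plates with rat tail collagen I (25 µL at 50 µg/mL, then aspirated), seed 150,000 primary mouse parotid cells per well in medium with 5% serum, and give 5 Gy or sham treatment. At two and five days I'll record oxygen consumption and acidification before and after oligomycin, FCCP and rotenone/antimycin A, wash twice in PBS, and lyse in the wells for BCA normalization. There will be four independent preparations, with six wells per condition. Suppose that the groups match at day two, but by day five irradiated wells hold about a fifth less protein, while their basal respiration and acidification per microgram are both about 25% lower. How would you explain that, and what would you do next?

Lysing in the well means that collagen can end up in your BCA reading, and a fixed background weighs more in wells with less cell protein. How much is there, though? You apply only 1.25 µg and aspirate some of that, whereas 150,000 acinar cells should give very roughly 15 to 40 µg. If sham wells read 20 µg and irradiated wells 16, subtracting all the collagen would move your 25% deficit to about 24%. The coating can't explain it.

I'd read this as a delayed radiation effect, with less cell mass through loss or slower growth, and lower metabolic activity in what remains. Since acidification falls along with respiration, there is no sign of a compensatory switch to glycolysis.

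Next I'd use the injections you already have, comparing paired means across the four preparations. Lower ATP-linked respiration with a preserved FCCP maximum would point to reduced energy demand. If the maximum falls too, I'd suspect reduced mitochondrial capacity or substrate supply, and follow up with citrate synthase activity and respiratory complex levels.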